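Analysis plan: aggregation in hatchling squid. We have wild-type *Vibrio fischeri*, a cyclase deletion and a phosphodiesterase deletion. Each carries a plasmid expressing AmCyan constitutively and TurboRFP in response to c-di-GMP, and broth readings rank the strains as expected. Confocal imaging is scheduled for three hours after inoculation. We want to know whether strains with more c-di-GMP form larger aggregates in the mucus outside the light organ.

All areas and counts, including zeros, will come from separate squid given GFP-only versions of each strain, matched for dose and imaging time. Sensor expression rises with c-di-GMP and may disrupt aggregation in the strongest inducer, even reversing the ranking. Evidence for this is limited, so we will compare area, number and compactness between each strain's two versions, starting with the phosphodiesterase deletion. We will report background-subtracted red/cyan ratios only where the sensor version matches the constitutive GFP reference. Elsewhere, we will state that c-di-GMP could not be measured reliably in the host.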